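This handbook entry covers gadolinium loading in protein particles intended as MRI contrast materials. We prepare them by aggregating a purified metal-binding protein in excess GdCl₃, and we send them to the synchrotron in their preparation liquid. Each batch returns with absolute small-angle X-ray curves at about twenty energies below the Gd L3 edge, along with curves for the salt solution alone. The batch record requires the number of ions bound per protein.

A quick homogeneous-sphere fit could put a loading in the record that is an order of magnitude too high. It attributes all gadolinium to protein, including salt that has gathered within the particles and so escapes subtraction. Adding counterions to the complex leaves that error in place.

1. Subtract the salt curves and resolve I(q,E) = I_S + 2f′I_C + (f′² + f″²)I_R, with f′ and f″ the anomalous corrections. Test that I_R ≥ I_C²/I_S, because a violation signals an unreliable separation.

2. **Build the spheres from protein·Gdₓ, protein-free GdCl₃ and water.** This is the decisive step, because it gives unbound metal somewhere to go. Assign the solutes densities d₁ and d₂ and volume fractions φ₁ and φ₂, and use lognormal radii.

3. Convert to number densities by nᵢ = φᵢdᵢN_A/Mᵢ, where Mᵢ is formula mass. Both solutes supply electrons and metal, so Δρ = n₁Z₁ + n₂Z₂ − (φ₁ + φ₂)ρ_w and n_Gd = xn₁ + n₂. Zᵢ counts electrons per formula, and ρ_w is 0.334 e/Å³.

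4. Match I_S, I_C and I_R to Δρ²P, Δρ·n_Gd·P and n_Gd²P in one fit, since they describe the same particles. Use P = rₑ²N⟨V²F²⟩ for N spheres per unit volume, with volume V, normalized amplitude F and classical electron radius rₑ. Adjust x, N, d₁, d₂, φ₁, φ₂ and both size parameters.

5. Enter x as the loading, because n_Gd/n₁ still contains the salt.

6. Refit at a series of fixed x values and record chi-squared, noting how your physical bounds shift the acceptable range. Intermixed phases scatter with the same shape, so the curves alone cannot apportion the metal.

7. Multiply x by the aggregated protein concentration. A product above the gadolinium added is impossible.

8. Analyze a washed, redispersed pellet by ICP-OES and ultraviolet absorbance, and use that ratio whenever x is poorly defined. This check matters because scattering emphasizes large particles, and the salt phase is inferred from limited peptide work that may not transfer to proteins.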